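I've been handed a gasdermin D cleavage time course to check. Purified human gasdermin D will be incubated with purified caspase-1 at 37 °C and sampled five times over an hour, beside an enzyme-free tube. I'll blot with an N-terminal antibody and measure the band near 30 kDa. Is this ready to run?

I'm identifying a product by migration, which fails when different species end up together. On anion-exchange columns, for instance, chains gaining both neutral and charged units can emerge with their starting material. Similarly, mycobacteria-infected THP-1 cells can give two gasdermin D bands near 30 kDa, only the upper matching the pore-forming fragment, so that measuring both inflates activation.

That error requires a second fragment of similar size. My tubes contain one substrate and one protease, whose cut in the linker gives pieces of about 31 and 22 kDa. There are no cellular proteases to make a rival, and my antibody sees the larger piece. I'll run the plan as written and use ordinary densitometry.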